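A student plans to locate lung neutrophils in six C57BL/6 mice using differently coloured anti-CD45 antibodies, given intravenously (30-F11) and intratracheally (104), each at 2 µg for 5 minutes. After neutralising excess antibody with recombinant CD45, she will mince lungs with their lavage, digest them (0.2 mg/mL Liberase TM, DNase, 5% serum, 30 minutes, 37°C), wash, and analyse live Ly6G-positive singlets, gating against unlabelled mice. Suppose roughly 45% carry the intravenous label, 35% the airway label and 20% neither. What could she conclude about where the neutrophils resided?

Let's imagine that the assignments turn out wrong although the gates looked fine, and work backwards. Unlabelled mice show us where negative cells sit, but cannot tell us why a cell in a labelled mouse is negative. That makes the 20% with neither label our most vulnerable group.

Could digestion have removed their labels? To turn a brightly stained cell negative, we would need to lose roughly 90% or more of its signal. Liberase TM contains collagenases and thermolysin, so some proteolysis is possible. However, CD45 is abundant and routinely stains well after such digests, bound IgG is fairly resistant, and 30 minutes at this dose with serum is mild. We might see some dimming, but hardly enough to create a separate negative population.

Could the airway antibody have missed some cells? Neutrophils in poorly filled alveoli would look interstitial. To explain the whole negative group, though, it would have to miss 20 of every 55 airway neutrophils, more than a third. With an instillation that fills the lungs, a small contribution is more plausible, and nothing here suggests extensive obstruction.

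We can also ask whether free antibody labelled the wrong cells, through leakage or during mincing. The exposures are short, and she neutralises the excess before disrupting the tissue. Substantial crossover should also produce double positives, whereas our three groups total 100%, leaving essentially no overlap.

We can therefore accept the intended reading: of the live neutrophils recovered, about 45% were intravascular, including those marginated in lung capillaries, about 35% were in the airspaces, and about 20% were sheltered from both routes and most likely interstitial. The last assignment is by exclusion, and the percentages describe recovered cells at the time of labelling, but this digestion gives us no good reason to reinterpret them.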